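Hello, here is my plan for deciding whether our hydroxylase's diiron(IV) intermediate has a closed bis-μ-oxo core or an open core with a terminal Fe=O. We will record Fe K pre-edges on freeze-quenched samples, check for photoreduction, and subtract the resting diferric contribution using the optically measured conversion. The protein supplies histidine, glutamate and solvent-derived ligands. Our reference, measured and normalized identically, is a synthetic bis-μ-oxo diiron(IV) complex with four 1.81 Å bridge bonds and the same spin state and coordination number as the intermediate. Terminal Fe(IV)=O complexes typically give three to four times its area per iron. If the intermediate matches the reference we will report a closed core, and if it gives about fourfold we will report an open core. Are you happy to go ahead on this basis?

The recorded number will be a pre-edge area averaged over both irons. Most of that area arises when a loss of local inversion symmetry mixes iron 4p character into the 3d orbitals. A terminal oxo does this by placing one very short, covalent bond opposite a weaker one. The assignment therefore depends on whether a closed core could produce a similar imbalance.

Photoreduction and residual diferric protein could both distort the area, but the plan addresses them. Spin state, coordination number and normalization are matched, so these are also unlikely to explain a large difference.

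Bond lengths and donor strengths are not matched. The reference has four equal bridge bonds, whereas a protein could hold a closed diamond with one short and one long bond at each iron. Each short bond would then have some terminal oxo character. Weakly bound water or glutamate opposite it would increase the imbalance further. The area could thus rise substantially with both bridges intact. Whether it could reach fourfold is uncertain, but a single symmetric reference cannot set the upper limit.

Averaging also undermines the proposed threshold. An open core with one terminal oxo iron at three to four times the reference, and a partner resembling the reference, would give only two to two and a half times the area per iron. Fourfold would more naturally suggest that both irons are strongly distorted, which could describe either an open core or a lopsided diamond. A match to the reference would be more informative, since a terminal oxo is difficult to hide in so weak a pre-edge.

The measurement is worth making, but the decision rule should not go ahead as written. A match would reasonably support a closed core, while a fourfold area should be reported only as strong local asymmetry. Calling that result open should require independent evidence of a terminal Fe=O stretch, from oxygen-18-sensitive vibrational spectra compared against both open and asymmetric closed models. Confidence is high that a large area alone cannot settle the structure.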